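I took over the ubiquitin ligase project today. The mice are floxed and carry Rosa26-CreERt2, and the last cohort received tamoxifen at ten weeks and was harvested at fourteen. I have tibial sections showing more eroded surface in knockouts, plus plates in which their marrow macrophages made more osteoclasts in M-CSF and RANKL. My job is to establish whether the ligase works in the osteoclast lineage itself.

I cannot use those plates as evidence for that. The precursors had four weeks among mutant neighbours, which might have primed or enriched them enough to produce the entire difference. I need the gene to disappear only after the cells leave the mouse.

I will request uninjected Cre-positive and Cre-negative littermates and split each animal's macrophages between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. Once viability looks acceptable and genomic qPCR confirms deletion, I will set up zero, submaximal and full RANKL, all with M-CSF. My readouts will be multinucleated TRAP-positive cells, secreted TRAP and hydroxyapatite resorption.

The number I want is the treated-minus-vehicle change in Cre-positive cells, less that change in Cre-negative cells. I will set its confidence interval against the effect on the old plates. A similar increase would support an intrinsic role. A tight interval around zero would send me to other cell types, although I could still be missing an early progenitor role or a signal that my medium lacks.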